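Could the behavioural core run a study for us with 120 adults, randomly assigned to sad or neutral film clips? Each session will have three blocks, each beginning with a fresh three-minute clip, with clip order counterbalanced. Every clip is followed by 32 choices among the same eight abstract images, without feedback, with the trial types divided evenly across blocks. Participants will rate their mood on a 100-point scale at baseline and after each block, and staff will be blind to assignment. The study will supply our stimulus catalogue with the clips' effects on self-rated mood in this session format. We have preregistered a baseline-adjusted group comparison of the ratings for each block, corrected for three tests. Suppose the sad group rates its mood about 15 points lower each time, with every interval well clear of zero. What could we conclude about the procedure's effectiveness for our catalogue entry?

Induced sadness often fades within minutes, so the 32 choices between each clip and its rating could weaken the effect. That would matter for interpreting a null result. Here, however, the difference would have been observed after the choices in all three blocks, so it evidently lasts through the task. It may be larger immediately after viewing, but the entry need not make any claim about that moment.

The choices are also unlikely to create a group difference of their own. Both groups see the same images, trial types are spread evenly, and there is no feedback through which one group could experience more success. Fatigue and boredom have equal opportunity to act in the neutral group. Sadness from an early clip may carry into later blocks, which would prevent treating each block as an independent induction, but any such carryover belongs to the session format being catalogued. Counterbalancing keeps a particular clip from being confounded with position.

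Participants can probably guess what a sad film is meant to do, and blinding the staff does not stop that guess from influencing their answers. This would be a substantial concern for a claim about emotion independent of self-report, or about its effects on decisions. The stated outcome, though, is self-rated mood, and future users of the procedure will obtain ratings under the same conditions. An added physiological measure or cover story would address a different question. Chance is also a poor explanation, given random assignment of 120 adults, baseline adjustment and three preregistered, corrected comparisons all well clear of zero.

The supposed result would support a confident conclusion that the procedure is effective for its stated purpose. The entry can say that, in this three-block format with a fresh clip before each block, the sad clips lowered self-rated mood by about 15 points on a 100-point scale relative to neutral clips, measured at the end of each block, and give the three intervals. The study should run as designed.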